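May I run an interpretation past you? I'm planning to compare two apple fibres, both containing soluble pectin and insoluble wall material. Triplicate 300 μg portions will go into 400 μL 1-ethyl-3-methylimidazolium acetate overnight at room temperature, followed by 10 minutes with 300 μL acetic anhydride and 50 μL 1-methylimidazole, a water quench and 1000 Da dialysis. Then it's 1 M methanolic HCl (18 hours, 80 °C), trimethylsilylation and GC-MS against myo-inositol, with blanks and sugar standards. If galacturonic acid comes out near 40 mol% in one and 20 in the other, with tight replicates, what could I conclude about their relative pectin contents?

The ionic liquid dissolves wall polymers, and acetylation stops them packing back together, so methanolysis can reach the insoluble material as well as the soluble pectin. Galacturonic acid is then measured directly as its silylated methyl ester methyl glycosides.

Could the already soluble pectin be lost on the way? It would have to be cut to roughly five residues or fewer to escape a 1000 Da membrane. Pectin chains run to hundreds of residues, and a night at room temperature plus ten minutes of acetylation should come nowhere near that much cleavage. Occasional breaks or lost methyl esters wouldn't change the sugar count. Both fibres also get the same treatment, so I can't see that creating a twofold gap.

So yes, the first fibre is richer in pectin, with about twice the galacturonic acid as a share of measured sugars. That means roughly twice the proportion of pectic backbone, though total pectin also includes neutral side chains. For a comparison per milligram of fibre, use your myo-inositol-based amounts.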